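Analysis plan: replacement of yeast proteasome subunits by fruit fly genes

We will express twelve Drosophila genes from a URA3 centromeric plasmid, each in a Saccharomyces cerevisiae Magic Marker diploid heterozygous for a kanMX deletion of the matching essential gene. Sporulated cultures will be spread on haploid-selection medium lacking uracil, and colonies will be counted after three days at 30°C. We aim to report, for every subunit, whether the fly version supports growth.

Plating negatives will be provisional. With some constructs this assay can miss about a third of real rescues, including partial rescue and rescue by yeast's own gene. Results vary between laboratories, so we will test its performance with our fly constructs.

1. We will replate a few negatives with empty-vector and native-gene controls, using standard conditions as well as more cells and longer incubation. Tetrads for the same genes will be dissected in parallel.

2. For dissection, the ordinary heterozygous deletion strain will be transformed separately with the fly construct, empty vector and the native gene. Transformants will be grown overnight without uracil, washed twice with water, and sporulated for five days in 2% potassium acetate at 1–1.5 OD600 units per mL.

3. Tetrads will be dissected on nonselective medium, kept for about a week, and replicated onto YPD with G418, 5-FOA and medium lacking uracil.

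4. Empty vector must give at most two survivors per tetrad, and the native gene must give some tetrads with three or four. A spore will count as rescued if it resists G418, showing the deletion, and fails on 5-FOA, showing plasmid dependence. Small colonies and third survivors will be included.

5. Rescue will be called partial when these colonies are consistently smaller than those rescued by the native gene. A negative will require correct controls, plenty of wild-type spores growing without uracil, and no rescued deletion spores. It will be reported as failure to replace the gene in yeast.

6. If standard or adjusted plating matches the tetrads and its native controls pass, we will screen that way and dissect the negatives central to our conclusions. If only tetrads reveal rescue, or the comparison is not completed, we will dissect every negative before classifying the twelve subunits.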